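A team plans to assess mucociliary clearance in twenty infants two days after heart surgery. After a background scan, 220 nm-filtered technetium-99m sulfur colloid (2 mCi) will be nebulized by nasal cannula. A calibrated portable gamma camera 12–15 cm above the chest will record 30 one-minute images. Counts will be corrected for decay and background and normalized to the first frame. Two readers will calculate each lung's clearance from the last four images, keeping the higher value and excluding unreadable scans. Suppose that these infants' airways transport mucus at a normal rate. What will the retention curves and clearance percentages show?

Let's imagine we got flat curves despite good calibration and agreement between readers. What could those checks have missed? One possibility is that the tracer landed beyond the ciliated airways. The 220 nm filter sets the colloid size, but deposition depends on the larger droplets carrying it. The nose removes many of these, yet infants' narrow airways should still catch a useful share of the rest. Alveolar deposition would reduce the measured clearance, but would have to be nearly total to abolish it.

We might also have too few lung counts, or swallowed tracer masking the decline. Even if only roughly 1% of 2 mCi reaches the lungs, we have about 20 µCi, enough for one-minute regional counts. Stomach activity mainly affects the left lung, so keeping the higher value and excluding unreadable scans limits that problem, at the cost of a slight upward bias.

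With normal transport, we should therefore see retention fall from 100%, often faster at first, and level towards a substantial retained fraction. Clearance should be clearly positive, roughly 10–30% by the final frames, varying with deposition. Surgery and sedation could slow real patients' transport, but under our assumption the protocol should register it.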